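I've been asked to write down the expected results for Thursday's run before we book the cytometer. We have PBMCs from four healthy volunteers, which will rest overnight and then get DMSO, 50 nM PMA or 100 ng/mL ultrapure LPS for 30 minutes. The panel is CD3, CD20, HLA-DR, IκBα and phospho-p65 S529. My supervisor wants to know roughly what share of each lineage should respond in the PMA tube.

I'll predict essentially all T cells, essentially all B cells, and no robust monocyte response. My first instinct was to mark the T cells as partial because the tube lacks ionomycin, but that requirement comes from cytokine production. For early NF-κB signaling, protein kinase C can drive IκB kinase without it.

Against each lineage's own DMSO control, the entire lymphocyte peak should move left for IκBα and right for phospho-p65, though the histograms may overlap. If many T cells stay put, I'll check the PMA, temperature and fixation. LPS will validate the monocytes.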